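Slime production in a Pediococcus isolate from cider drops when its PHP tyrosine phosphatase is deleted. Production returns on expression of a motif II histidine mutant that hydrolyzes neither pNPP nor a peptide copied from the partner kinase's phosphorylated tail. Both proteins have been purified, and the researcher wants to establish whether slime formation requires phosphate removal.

Assuming first-order loss, a substrate's phosphorylated fraction is F = exp(−kt), where t is time and k depends on the substrate. Undetectable peptide turnover therefore leaves k for the kinase undetermined. Given time, a histidine mutant might even match wild type there, though evidence is limited.

Hence, immunoblot the kinase itself: F = (phosphotyrosine/total kinase) ÷ (that ratio without enzyme). Require F near one after two hours, with wild type well below, trying the catalytic arginine mutant first. Only rescue by such a mutant, with cellular kinase still hyperphosphorylated, supports a noncatalytic role.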